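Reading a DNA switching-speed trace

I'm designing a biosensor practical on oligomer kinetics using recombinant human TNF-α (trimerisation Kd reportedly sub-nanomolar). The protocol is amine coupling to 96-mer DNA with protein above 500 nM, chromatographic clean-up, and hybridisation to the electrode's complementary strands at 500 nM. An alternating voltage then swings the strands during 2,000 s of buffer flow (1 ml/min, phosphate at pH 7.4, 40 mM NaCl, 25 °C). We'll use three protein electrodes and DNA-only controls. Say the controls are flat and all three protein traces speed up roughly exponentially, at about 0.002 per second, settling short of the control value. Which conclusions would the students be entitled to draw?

Faster switching indicates less hydrodynamic drag. A TNF-α trimer tethered through one subunit can shed the other two, falling from about 52 to 17 kDa, which would speed the DNA while leaving it slower than the control.

This requires trimers at the start and little reassembly afterwards. At 500 nM, the protein is hundreds of times above the reported dissociation range, so trimers should dominate loading. Flow then supplies about 33 ml of protein-free buffer, exchanging a microlitre-scale channel in under a second. Released subunits escape a sparse DNA layer far faster than they are produced, making rebinding minor.

The recording is also long enough. A rate of 0.002 per second gives a half-life of roughly 350 s, and 2,000 s covers four time constants, or 98% of the change.

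Loss of whole conjugates is another possibility, but a 96-base-pair duplex at 25 °C is tens of degrees below melting even in 40 mM NaCl, and the amide linkage is stable. Flat controls further argue against strand loss or electrode drift.

The students can therefore conclude that the tethered protein loses drag, most plausibly because trimers dissociate and leave a DNA-bound monomer, with an apparent dissociation rate constant of about 0.002 per second under these conditions. This is compatible with tight trimerisation because flow removes the free subunits. The traces do not give a Kd, resolve a dimer intermediate or independently establish the final stoichiometry. Slowing upon adding unconjugated TNF-α would be a useful demonstration of reassembly.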